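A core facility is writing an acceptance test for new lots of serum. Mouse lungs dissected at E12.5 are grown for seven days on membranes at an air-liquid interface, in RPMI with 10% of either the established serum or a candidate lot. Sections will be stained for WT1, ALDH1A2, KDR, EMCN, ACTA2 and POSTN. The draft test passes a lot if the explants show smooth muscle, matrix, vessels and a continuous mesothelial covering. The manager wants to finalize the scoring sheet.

**1. Could a perfectly good serum fail this test?**

Yes, chiefly because of the mesothelial requirement. WT1 and ALDH1A2 outline the lung in the embryo, but after about a week in this culture, neither can be expected to do so, even in controls. That includes the surface facing the air. Accepting either marker is no safeguard, because both can fail together. KDR is also unreliable, although EMCN still shows endothelium. A cell type can therefore persist while one of its markers fails.

**2. How should the facility decide what to score?**

First, stain several independent explants grown for the full seven days in the established serum. Include uncultured E14.5 lung, processed identically, in the same run. A correct outline there, with none in the explants, points to an effect of culture.

Next, keep only markers that reproducibly label the expected structures in those explants. Start with EMCN for endothelium, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix.

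Then tell scorers that absent, patchy or misplaced WT1 or ALDH1A2 is not by itself a defect. Unless the controls validate these markers, they should enter "mesothelium not assessable" and calculate no coverage.

Finally, have control explants scored blind. If they fail, revise the criteria or drop the offending marker.

**3. What if a client specifically needs to assess mesothelium?**

Recommend uncultured lungs. If culture is essential, run a time course from explantation to see whether the markers hold at earlier times, or validate an independent mesothelial lineage label. The evidence for these marker failures is limited and qualitative. It does not establish when they begin, or whether the cells disappear or change identity, so the facility should claim neither from missing staining.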